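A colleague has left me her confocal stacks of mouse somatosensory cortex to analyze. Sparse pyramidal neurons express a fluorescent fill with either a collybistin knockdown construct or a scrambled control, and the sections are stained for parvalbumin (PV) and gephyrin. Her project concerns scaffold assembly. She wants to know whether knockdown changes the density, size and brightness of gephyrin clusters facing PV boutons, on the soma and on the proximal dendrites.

The essential step is to fix one background-based rule for segmenting gephyrin and apply it to both groups with the labels hidden. Knockdown may dim the clusters, and adjusting each image by eye could erase that effect.

Seeing PV, somata and dendrites together makes me recall when gephyrin misleads. It does so when it stands in for the synapse, because it is undetectable at more somatic PV synapses than dendritic ones. Here, though, the scaffold itself is being measured. A bouton with no detectable cluster opposite it properly adds nothing to a cluster count. Her stain suits her question, and I can run the ordinary analysis.

1. I will confirm that staining and acquisition settings match across groups, that imaging depths are comparable, and that the gephyrin signal is not saturated.
2. I will reconstruct each filled cell in 3D, divide it into soma and proximal dendrites, and measure both surface areas.
3. I will segment gephyrin with the fixed rule and keep the clusters at that cell's surface.
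4. I will select those facing a PV bouton, beginning with an edge-to-edge limit of 0.15 µm.
5. I will offset the gephyrin channel to estimate coincidental pairings and subtract these from the counts.
6. I will calculate clusters per unit area, cluster volume and background-subtracted intensity for each compartment.
7. I will repeat this at higher and lower thresholds, since dimming can push clusters below the cutoff and so reduce their apparent number.
8. I will compare knockdown with control, treating cells as nested within mice.

The figures will be labeled as detectable gephyrin clusters at PV contacts, which is exactly what she asked about. The existing stacks contain everything I need, so I can start today.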